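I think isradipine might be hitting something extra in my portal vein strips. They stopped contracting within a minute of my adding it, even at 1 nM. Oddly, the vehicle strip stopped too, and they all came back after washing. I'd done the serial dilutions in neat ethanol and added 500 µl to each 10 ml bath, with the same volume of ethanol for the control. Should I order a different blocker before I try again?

No, keep the isradipine, because the ethanol is almost certainly what stopped your strips. Adding 500 µl to 10 ml gives nearly 5% ethanol, or about 0.8 M, which is ample to suppress smooth muscle contractions. The vehicle strip stopping too, and everything recovering on washing, both fit that explanation.

Keep the final solvent concentration at or below 0.1%, which is 10 µl in your bath. Make each working stock at 1,000 times the final concentration, so that 10 µl of 1 µM gives 1 nM. For a cumulative curve, the limit applies to the total added, so use smaller volumes of stronger stocks or make the last dilutions freshly in bath solution. Protect them from light, and prefer glass because isradipine can stick to plastic.

On fresh strips, record 20 to 30 minutes of stable activity and check that the new vehicle volume has no effect. Then try 0.1 to 100 nM in half-log steps, allowing 10 to 15 minutes for each to settle, with matching vehicle additions to a control strip. If even that much ethanol disturbs the rhythm, reduce it further or switch to DMSO.

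Expect real inhibition in the nanomolar range, since portal vein contractions depend on L-type channels. It should develop more gradually and wash out much more slowly than what you saw.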